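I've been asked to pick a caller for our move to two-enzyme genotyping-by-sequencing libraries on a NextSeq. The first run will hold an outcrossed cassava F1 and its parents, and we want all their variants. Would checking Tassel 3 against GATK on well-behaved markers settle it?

I'd miss the seemingly monomorphic sites. In a cassava family, Tassel at GQ 99 can make about 30 times more false SNPs there than GATK at 20. Our setup needs its own count.

After removing fixed non-reference sites, I'll bin by heterozygosity. I'll tally minor-allele carriers below 0.2 and homozygous progeny above 0.8. Between, I'll tally minor-allele homozygotes, or homozygous parents if minor allele frequency exceeds 0.37. That scoring lacks validation against outside genotypes. I'll set cutoffs giving equal calls in the two middle bins and let all four tallies decide.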